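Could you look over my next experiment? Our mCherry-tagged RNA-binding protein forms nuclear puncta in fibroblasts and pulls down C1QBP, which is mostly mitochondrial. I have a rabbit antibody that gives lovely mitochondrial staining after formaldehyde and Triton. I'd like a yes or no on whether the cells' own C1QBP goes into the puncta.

Most people would just stain, perhaps adding anti-mCherry to show that antibodies get inside. That control can pass, and mitochondria can glow, while C1QBP in puncta stays invisible. In your first run, include cells coexpressing GFP-C1QBP without its mitochondrial targeting sequence, keeping the antibody's epitopes. Stain them identically with your C1QBP antibody and a far-red secondary. Trust a negative only if far-red enrichment follows GFP into the mCherry puncta. If the antibody sees diffuse fusion but misses green puncta, or the fusion never enters them, report recruitment as undetermined.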